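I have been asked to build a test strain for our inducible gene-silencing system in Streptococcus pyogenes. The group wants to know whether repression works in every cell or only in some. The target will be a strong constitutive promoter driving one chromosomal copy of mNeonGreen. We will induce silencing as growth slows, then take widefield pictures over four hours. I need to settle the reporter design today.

My habit would be to add an ASV ssrA tag, but in this organism that leaves cells almost invisible before any silencing. Escaping cells would look repressed too.

I will use the species' full tag ending in LDD. People call it non-degradable, yet here it should preserve visibility and lose about half its signal in three hours without synthesis. Evidence for that is limited, so I will check uninduced cells against a promoterless strain and run a translation block alongside induction. Fully silenced cells should dim like the blocked ones.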